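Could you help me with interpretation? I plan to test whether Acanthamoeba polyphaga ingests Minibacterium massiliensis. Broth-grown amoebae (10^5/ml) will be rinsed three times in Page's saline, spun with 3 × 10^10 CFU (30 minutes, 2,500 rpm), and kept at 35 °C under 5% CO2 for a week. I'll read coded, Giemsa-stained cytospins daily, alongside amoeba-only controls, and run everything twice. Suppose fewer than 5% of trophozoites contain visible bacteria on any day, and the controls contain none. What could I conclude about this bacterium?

I'll follow the bacteria from tube to slide. Such small cells may pellet poorly, but 3 × 10^10 CFU against roughly 10^5 amoebae per ml ensures contact even if most stay suspended. Could the handling stop the amoebae feeding? I doubt it, since Acanthamoeba feeds readily after rinsing and spinning in Page's saline. Encystment could matter later in the week, but wouldn't explain empty trophozoites on day one.

Next, swallowed bacteria could be digested between readings. However, digestion takes roughly tens of minutes to hours, and this excess of food should keep refilling the vacuoles. For over 95% of actively feeding cells to look empty, their prey would have to vanish almost immediately.

Finally, small bacteria could be missed against stained cytoplasm. Single cells might be, but packed vacuoles should show, and free bacteria on the same slide will tell me whether they stain. Bacteria lying over amoebae would only inflate the count.

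I would conclude that M. massiliensis is poorly ingested by this strain under these conditions, with no sign of intracellular multiplication. That wouldn't mean zero uptake or identify a mechanism. Parallel wells with E. coli at the same dose would show whether the effect is particular to this bacterium.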